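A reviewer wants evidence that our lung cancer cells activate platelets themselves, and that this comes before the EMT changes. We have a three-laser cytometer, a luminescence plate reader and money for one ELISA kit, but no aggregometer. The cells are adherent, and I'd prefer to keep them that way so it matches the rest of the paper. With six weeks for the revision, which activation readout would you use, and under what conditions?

I'd measure platelet surface P-selectin by flow cytometry, sampling from above the adherent cells, and spend the ELISA money on PF4. That captures secretion from platelets stuck to the monolayer, which flow misses.

1. Rinse near-confluent cells in 24-well plates to remove serum. Add rested, washed platelets at your paper's dose, in its medium if a pilot shows that they stay quiet there, since the medium's calcium may itself activate them. Otherwise, use HEPES-Tyrode's with 1 mM calcium, lowering it if background stays high. EGTA roughly equimolar with the medium's calcium is another option to pilot, but it can compromise PAC-1 binding and thrombin generation.
2. Sample separate wells at 5, 15, 30, 60 and 120 minutes. Include time-matched platelets in cell-free wells, 20 µM TRAP-6 as the positive control for human platelets, and ideally nonmalignant lung cells.
3. Stain for CD41 and CD62P for 20 minutes, then fix in 1% formaldehyde. Add PAC-1 before fixation if you also want integrin activation.
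4. Spin another aliquot with PGE1, respin the supernatant and freeze it for PF4, running all donors together.
5. Collect the cancer cells for EMT markers at those times and at 6, 24 and 48 hours, using at least three donors. This establishes the order.

If activation is weak, try adding 0.5 to 1% plasma, with and without hirudin, since many tumour lines act through tissue factor and thrombin. Luminescent ATP release is a faster alternative, but cancer cells release ATP too, making it less convincing.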